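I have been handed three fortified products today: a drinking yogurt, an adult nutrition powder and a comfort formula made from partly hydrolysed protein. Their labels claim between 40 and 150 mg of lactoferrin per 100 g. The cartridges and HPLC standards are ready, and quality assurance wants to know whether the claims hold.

I should measure spike recovery separately in each product, since calibration misses preparation losses. Two warm pH 8 phosphate extractions may suffice, although labs disagree, without a tested explanation, about hydrolysed formula.

Wherever spiked minus unspiked comes below 90% of my addition, I'll switch to pH 6.0 phosphate combining 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Heparin capture tolerates that urea, but higher pH lowers recovery. Under 100 mg/100 g, I'll consider extracting two or three times. Only one lab supports this recipe, so I'll spike again.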